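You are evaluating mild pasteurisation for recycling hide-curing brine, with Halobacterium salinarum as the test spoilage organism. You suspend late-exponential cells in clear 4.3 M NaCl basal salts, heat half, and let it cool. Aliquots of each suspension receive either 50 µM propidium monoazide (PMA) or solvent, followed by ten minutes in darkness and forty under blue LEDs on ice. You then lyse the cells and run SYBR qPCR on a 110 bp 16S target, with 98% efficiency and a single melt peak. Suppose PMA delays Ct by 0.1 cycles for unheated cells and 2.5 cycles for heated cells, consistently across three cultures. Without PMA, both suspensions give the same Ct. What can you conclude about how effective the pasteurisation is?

Subtracting the unheated shift leaves 2.4 cycles, which at your efficiency is about a fivefold reduction in amplifiable DNA. The usual translation would be that heating damaged roughly 80% of the cells and left 20% intact, a poor pasteurisation.

Suppose, however, that almost nothing grew from the heated suspension. Where would the remaining signal have come from? Unequal input or DNA loss is unlikely, because the samples match without PMA. The efficiency and melt peak argue against a faulty PCR, and forty minutes of illumination in a clear liquid should be ample. A 110 bp target can escape modification more easily than a long one, which may contribute, but the larger concern is that the dye had to work in 4.3 M salt.

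PMA is positively charged, and its binding to DNA depends partly on electrostatic attraction. Concentrated sodium screens that attraction, so dye could enter every dead cell and still leave many targets unmodified. That is a likely problem at this salinity, particularly with a short amplicon. A delay of 2.5 cycles might simply be the most your assay can produce, even when everything is dead.

Nothing in your controls excludes this. The unheated result is expected whether membranes keep the dye out or the dye works poorly, and three cultures would reproduce the same chemical limit. Diluting the salt is no easy remedy either, since that would lyse surviving Halobacterium. Heat can also kill cells without immediately opening their membranes.

My reading is that heating caused substantial membrane damage, but that you have not measured the kill, which could be far greater than 80%. I am confident that 20% survival is unsupported, and think salt interference is probable, though unproven. Before judging the process, plate dilutions of heated and unheated suspensions on high-salt medium, allow a few weeks for injured cells to recover, and take the log reduction from those counts.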